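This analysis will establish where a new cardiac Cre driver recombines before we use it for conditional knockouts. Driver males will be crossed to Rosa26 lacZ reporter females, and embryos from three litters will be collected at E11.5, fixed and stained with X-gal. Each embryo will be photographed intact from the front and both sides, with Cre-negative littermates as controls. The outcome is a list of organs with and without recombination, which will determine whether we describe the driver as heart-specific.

We will section the liver before scoring it negative, even when only the heart looks blue. Intact embryos can conceal liver staining, probably because that organ is blood-coloured and directly underlies the heart. Paraffin embedding will use graded ethanol and paraffin:alcohol mixtures, with no xylene, which can dissolve the product. On 5 µm sections without counterstain, we will confirm retained heart stain and seek blue liver cells, including erythroblasts, on at least two sections, compared with controls. Any apparently negative liver left uncut will be reported as "not detected in whole mount".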